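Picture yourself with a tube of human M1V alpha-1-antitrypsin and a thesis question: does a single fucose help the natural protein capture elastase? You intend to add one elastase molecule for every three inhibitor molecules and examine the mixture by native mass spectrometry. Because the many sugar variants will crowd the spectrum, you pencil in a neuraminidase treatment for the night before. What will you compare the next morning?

You should compare two tubes, so save some protein before adding neuraminidase. Untreated, the monofucosylated form gives relatively more elastase complex. After digestion the fucose is still there, but the difference has gone, for reasons that remain uncertain. One digested tube would hand you a misleading negative.

Give both tubes the same buffer and elastase dose. In each, work out complex over free intensity with one fucose, and divide by that ratio for the matching glycoform without it. Run independent repeats. When the tubes differ beyond scatter, build your thesis on the untreated result.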